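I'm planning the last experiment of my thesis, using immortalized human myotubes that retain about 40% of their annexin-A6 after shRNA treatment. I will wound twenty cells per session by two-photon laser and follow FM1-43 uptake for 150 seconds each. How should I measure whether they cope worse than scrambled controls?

Expect about half your knockdown traces to defy classification, although most wounded knockdown cells detach within an hour and few controls do. Dye alone may therefore understate the difference. Not every lab sees this, so check during your first session. Use gridded dishes, and map targets and unwounded neighbors in both groups. At one hour, count each as attached or missing, excluding none, and stain for viability, because detachment isn't proof of failed repair. If traces are ambiguous, neighbors stay and attached cells are alive, present loss and viability alongside the dye results.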